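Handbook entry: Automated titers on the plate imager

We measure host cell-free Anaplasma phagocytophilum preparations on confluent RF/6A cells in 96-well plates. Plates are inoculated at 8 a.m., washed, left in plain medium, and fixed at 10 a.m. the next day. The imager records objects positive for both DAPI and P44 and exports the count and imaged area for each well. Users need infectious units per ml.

That schedule fixes cells at 26 h, about eight hours after vacuoles start discharging bacteria. The imager misses emptied vacuoles and picks up secondary ones, and the net count can be roughly fourfold low. Use this schedule instead.

1. Spin fresh, duplicate twofold dilutions onto cells at 1,000 × g for 3 min. Work promptly, because free bacteria lose infectivity quickly.
2. After 1 h, wash twice and add antibiotic-free medium, so that infections start together.
3. **At 16 h, bring every well to 105 µM chloramphenicol and leave it on.** Release requires bacterial protein synthesis, so this preserves one vacuole per infectious unit. Inoculating at 4 p.m. puts this step at 8 a.m.
4. Fix at 24–26 h, while the block holds, and stain.
5. Inspect the images. Clusters of single-bacterium vacuoles suggest a late or failed block.
6. Multiply mean vacuoles per image by (well area ÷ image area) and fold dilution, then divide by inoculum volume in ml. Use sparse wells whose counts halve with dilution, because crowding hides vacuoles.

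These times rest on one strain, so check when release begins in any other.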